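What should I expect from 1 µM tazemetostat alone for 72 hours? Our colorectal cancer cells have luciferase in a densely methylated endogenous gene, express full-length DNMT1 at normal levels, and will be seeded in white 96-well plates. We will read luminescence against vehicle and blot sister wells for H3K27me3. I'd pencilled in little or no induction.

The usual worry is that a flat result could mean inactive drug, but your H3K27me3 blot will show whether it worked.

You are predicting silence from methylation alone, which can fail in an engineered line, since weakening one function of a protein often weakens others. Cells with scarce, truncated DNMT1 keep promoter methylation but probably recruit histone-modifying repressors poorly. There, EZH2 inhibition can raise a reporter roughly tenfold or more without demethylating it.

For that to apply, DNMT1 has to be compromised, and yours is full-length and normally abundant. In such cells, densely methylated genes generally need demethylation before an EZH2 inhibitor can do much.

Keep your prediction of little or no induction, with methylation unchanged. Run the plate as planned, divide treated by vehicle signal, and read a flat reporter with reduced H3K27me3 as the ordinary outcome.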